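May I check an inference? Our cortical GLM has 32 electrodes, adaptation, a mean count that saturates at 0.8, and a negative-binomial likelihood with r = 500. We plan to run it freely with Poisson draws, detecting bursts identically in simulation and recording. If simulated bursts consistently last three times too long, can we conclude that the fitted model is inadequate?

Changing the noise in a saturating feedback loop can delay its shutdown, so the sampler is a natural suspect. Strongly overdispersed counts seem to end bursts through runs of zeros, and replacing them with Poisson gives frequent, long bursts, or sparse ones if you refit.

That requires the distributions to differ appreciably during bursts. Their variance ratio is 1 + λ/r, and with your mean λ limited to 0.8, it never exceeds 1.0016. Your model is already Poisson for practical purposes, so there are almost no extra zeros to lose.

Yes, a threefold mismatch would count against the fitted model. Run it with Poisson as planned.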